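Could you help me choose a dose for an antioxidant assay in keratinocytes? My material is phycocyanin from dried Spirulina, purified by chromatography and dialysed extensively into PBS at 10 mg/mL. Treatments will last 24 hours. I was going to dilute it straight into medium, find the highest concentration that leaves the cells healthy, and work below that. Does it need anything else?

Run the dilution series you propose, for the full 24 hours. Extra preparation matters when whole algal powder is broken up directly in medium, because dried-on growth-medium residues enter the lysate and can exaggerate its toxicity. Such powder needs washing before disruption. Your protein has been purified and dialysed into PBS, so those residues are already gone and you can use it as it is.

1. Dilute the stock tenfold in medium to give 1 mg/mL, then prepare about eight twofold steps.
2. Keep the proportion of PBS equal in all treated wells, and include a matching vehicle control and untreated cells.
3. Treat replicate wells, inspect them and measure viability. Include cell-free blanks at each dose, since phycocyanin is coloured and fluorescent and can interfere with optical readings.
4. Choose a dose below the tolerated limit, such as half, and confirm it on another passage.

If viability drops relative to the vehicle control, read that as an effect of your phycocyanin preparation. If it never drops, report tolerance up to the highest concentration tested.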